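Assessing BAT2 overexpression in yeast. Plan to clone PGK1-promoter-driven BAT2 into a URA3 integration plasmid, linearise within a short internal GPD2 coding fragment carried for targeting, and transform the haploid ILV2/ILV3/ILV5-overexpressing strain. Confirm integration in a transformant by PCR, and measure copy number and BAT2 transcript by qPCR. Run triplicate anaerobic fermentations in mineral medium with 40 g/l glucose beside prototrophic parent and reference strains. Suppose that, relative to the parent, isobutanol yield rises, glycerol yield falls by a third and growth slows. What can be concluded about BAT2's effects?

None of the three changes can be assigned to BAT2, because the integration also knocks out GPD2. A single crossover within an internal coding fragment leaves two truncated copies of the gene on either side of the plasmid, and a haploid has no spare.

Gpd2 is the main glycerol-3-phosphate dehydrogenase for reoxidising surplus NADH without oxygen. Losing it should by itself lower glycerol yield and slow anaerobic growth. It could also raise isobutanol, since the redox pressure favours other reductive routes.

Could this just be an odd clone? A stray mutation is possible, but none is needed to explain the results. Every correctly targeted transformant would carry the same disruption, so testing more clones would reproduce the misleading pattern. PCR and qPCR would confirm integration and expression without separating the two causes.

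I should put the BAT2 cassette at a neutral locus and compare it with empty vector at that site. For the existing strain, the proper control is the parent with the same plasmid, lacking BAT2, integrated into GPD2.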